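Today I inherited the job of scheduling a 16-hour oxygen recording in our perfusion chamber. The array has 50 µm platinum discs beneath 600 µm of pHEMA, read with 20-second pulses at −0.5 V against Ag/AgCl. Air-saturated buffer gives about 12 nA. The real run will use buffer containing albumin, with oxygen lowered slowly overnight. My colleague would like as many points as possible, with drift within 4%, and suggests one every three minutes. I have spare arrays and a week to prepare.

The number that matters most is how many pulses each electrode receives. Three minutes may let oxygen return, but it adds up to 320 pulses, and under this coating repeated pulsing can make the current magnitude grow. A gain of around 30% would hide part of our oxygen decline.

My default is therefore hourly. The gel takes nearly 40 minutes to register 90% of a step, so dense sampling would reveal little more. Brief events would need a faster membrane.

Since my colleague wants extra points, I will work out what we can afford. The interval must be at least kT/E, with k the percentage gain per pulse, T the duration and E the permitted percentage drift. Using 0.1 × 960 / 4 gives 24 minutes, or 40 pulses. I will try 30 minutes to leave a margin.

Both that k and the scaling with pulse count have slender support, so I need my own check. I will run three sensors every 30 minutes and three others hourly for the full 16 hours, in air-saturated buffer at constant temperature. Albumin stays out, since fouling lowers the signal and could conceal the gain.

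For each sensor, I will average the final five seconds of every pulse, regress the magnitude against minutes, and compute k = 100 × slope × interval / initial magnitude. Matching values across the groups would justify counting pulses.

If drift exceeds 4% or the sensors spread too widely, I will lengthen the interval. One correction for the whole array would be unreliable, because frequently pulsed sensors diverge.

I will assess fouling separately, with hourly readings in albumin beside a plain buffer control. Finally, I will take air-saturated readings before and after the real run. An increase would suggest pulsing drift and a decrease fouling, while no change could still mean that they offset each other.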